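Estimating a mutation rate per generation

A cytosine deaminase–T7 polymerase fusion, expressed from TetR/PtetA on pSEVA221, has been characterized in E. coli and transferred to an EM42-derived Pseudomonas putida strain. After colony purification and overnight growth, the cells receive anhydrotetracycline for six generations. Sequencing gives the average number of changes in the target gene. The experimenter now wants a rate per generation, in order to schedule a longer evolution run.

Dividing by six assumes mutagenesis began at induction. In this strain, expect roughly 1-fold induction: despite low copy number, the cassette can be almost fully on without inducer. Count generations from plasmid entry unless you demonstrate regulation.

To check, put GFP in the identical cassette and backbone and run cytometry in both hosts after two hours with and without inducer. From medians, calculate (induced − empty vector)/(uninduced − empty vector). Bright, overlapping peaks and a ratio near one support the longer count. Testing matters because the evidence is narrow, and other Tet designs, some identically named, are inducible in P. putida.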